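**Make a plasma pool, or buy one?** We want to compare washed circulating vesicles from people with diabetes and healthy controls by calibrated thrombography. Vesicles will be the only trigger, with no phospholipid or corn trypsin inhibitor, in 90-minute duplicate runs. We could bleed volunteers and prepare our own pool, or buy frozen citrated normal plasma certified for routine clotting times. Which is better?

**Best answer:** You're asking a slight signal to overcome a natural inhibitor in your reagent. That makes weak samples slow and inconsistent, yet lifting the inhibition can expose background too.

Here, tissue factor pathway inhibitor (TFPI) is likely to leave many control curves unfinished in any pool with little contact activation, costing you their total thrombin values. And a routine certificate won't tell you whether plasma stays quiet once TFPI is blocked.

So make your own, and block it, because omitting those two additives isn't sufficient. Use low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first. Spin at 2,000 g for 15 minutes, pool, respin and freeze. Before each run, give it inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. The evidence on tubes is less direct, so verify flat treated blanks as well as complete control curves.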